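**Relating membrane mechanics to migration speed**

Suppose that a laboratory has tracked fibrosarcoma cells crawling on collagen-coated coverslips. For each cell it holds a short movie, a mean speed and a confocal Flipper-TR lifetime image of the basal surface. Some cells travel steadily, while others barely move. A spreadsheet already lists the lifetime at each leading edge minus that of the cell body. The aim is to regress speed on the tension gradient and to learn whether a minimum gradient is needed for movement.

A basal image collects light from an optical section much thicker than a membrane. Under the cell body it samples mainly adhered membrane, but at the outline it also catches free membrane, which on glass reads about 0.25 ns higher. This probably explains the high-lifetime rim, 1–2 µm wide, found even at retracting or arrested edges.

The gradient caused by protrusion totals only about 0.2 ns, falling roughly linearly over 10 µm or more. The spreadsheet values may therefore be about double the true difference, and they credit stationary cells with a gradient, which could look like a threshold for movement. Recalculate the predictor before running the regression.

1. Assign front and rear sectors from edge motion in the movies, since the long axis need not match the direction of travel.
2. Average lifetime in each sector in 0.5 µm bins of distance d from the nearest edge.
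3. Find where the pooled rear profile flattens, and discard that width at both ends. Start with 2–3 µm. This step matters most.
4. Fit τ(d) = a − G·d to each front profile from the cutoff to 10–12 µm, stopping sooner if the pooled profiles flatten. Use one window throughout.
5. Confirm that rear slopes are near zero and that moving the cutoff 1 µm inward barely alters G. These checks are needed because the windows have not been benchmarked.
6. Arrest actin in a control dish with 20 µM Y-27632, 5 µM latrunculin B and 8 µM jasplakinolide. The long decline should vanish while the rim remains.
7. Regress speed on G, expecting roughly 0.01–0.02 ns/µm in persistent movers.

Thin lamellipodia can mix both membranes beyond the cutoff, so G remains approximate. Bear this in mind if the faster cells also have broader lamellipodia.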